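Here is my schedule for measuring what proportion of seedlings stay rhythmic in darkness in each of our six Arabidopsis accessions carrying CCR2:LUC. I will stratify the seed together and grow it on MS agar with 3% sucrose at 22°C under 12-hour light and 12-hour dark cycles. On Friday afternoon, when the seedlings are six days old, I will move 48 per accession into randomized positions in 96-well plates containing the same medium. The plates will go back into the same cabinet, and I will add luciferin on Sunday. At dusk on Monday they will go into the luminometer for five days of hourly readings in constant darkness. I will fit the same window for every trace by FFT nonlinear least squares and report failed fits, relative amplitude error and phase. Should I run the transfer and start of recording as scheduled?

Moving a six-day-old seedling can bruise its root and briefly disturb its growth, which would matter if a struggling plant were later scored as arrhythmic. A weekend of recovery is the natural remedy, but it carries a risk that is known only from limited experimental evidence. Seedlings left cycling in 96-well plates on sucrose agar tend to give more damped CCR2:LUC rhythms once they enter darkness, and the damping grows with each day of waiting. Three days can leave roughly one in four without a usable fit and delay phase by about three hours. Nobody has established why, and confinement has not been cleanly separated from age, so the size may differ in your accessions.

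Your Friday-to-Monday gap could therefore create some of the arrhythmicity you mean to measure. Randomized positions cannot remove an effect of time spent in every well, and reporting failed fits will count those seedlings without telling you why they failed.

Finish entrainment on the growth plates and apply luciferin there on Thursday, giving the initial burst of light a day to subside. If the accessions need more than one run, stagger sowing so that no loaded plate waits its turn. Move the six-day-old seedlings late on Friday afternoon and put them into the luminometer at dusk that same day.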